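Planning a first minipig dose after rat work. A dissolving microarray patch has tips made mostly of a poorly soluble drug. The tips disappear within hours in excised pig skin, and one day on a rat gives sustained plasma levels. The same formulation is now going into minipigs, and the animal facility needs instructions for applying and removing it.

Do not copy the rat schedule. These tips can take days to dissolve in living minipig skin, possibly because it supplies little water. Any still attached leave with the patch, so one day may deposit almost nothing.

Pilot the final patch and dressing in live minipigs for 24 hours, 48 hours and a longer period. Inspect and assay used patches, and sample plasma before and after removal. Choose the shortest tolerated wear at which tips are gone, residual drug levels off and exposure persists. Evidence is limited, so treat 48 hours as a starting point.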